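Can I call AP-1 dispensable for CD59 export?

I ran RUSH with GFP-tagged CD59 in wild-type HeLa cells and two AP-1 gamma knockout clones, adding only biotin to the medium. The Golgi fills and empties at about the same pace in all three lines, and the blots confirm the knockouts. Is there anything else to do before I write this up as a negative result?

Best answer: Yes. Without AP-1, cargo can escape in apparently unsorted, microtubule-dependent tubules, leaving the decay curve unchanged. Repeat all three lines with and without 10 µM nocodazole, starting four hours before biotin and keeping it present. Check that wild-type cells still export, then compare knockout-to-control ratios of exit time constants. A larger ratio in nocodazole suggests a bypass, though it cannot give AP-1's share of normal traffic. Also co-release VSVG with microtubules intact, because shared tubules suggest failed sorting. So far, you have shown only that bulk exit speed is preserved.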